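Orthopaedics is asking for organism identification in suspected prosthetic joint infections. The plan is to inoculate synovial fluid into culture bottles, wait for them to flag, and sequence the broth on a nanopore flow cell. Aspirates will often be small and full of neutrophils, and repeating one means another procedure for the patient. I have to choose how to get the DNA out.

A hasty protocol would assume that a purulent aspirate means mostly human reads, forgetting the growth in between. Flagged blood bottles typically give mainly microbial DNA, capping depletion's benefit near 60%, and MolYsis and QIAamp DNA Microbiome extracts from them are impure and fail to sequence in at least one lab. Joint fluid may differ, so I will sequence several bottles, extracting 1–1.5 mL untreated with QIAamp BiOstic Bacteremia and removing human reads computationally. Unless human bases predominate and coverage also falls short, I will leave depletion out.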